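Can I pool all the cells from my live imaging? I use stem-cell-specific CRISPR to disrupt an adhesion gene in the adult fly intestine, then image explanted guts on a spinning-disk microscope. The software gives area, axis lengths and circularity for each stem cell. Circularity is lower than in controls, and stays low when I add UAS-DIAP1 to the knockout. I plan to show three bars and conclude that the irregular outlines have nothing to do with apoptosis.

You need a fourth group first: age-matched flies expressing DIAP1 with Cas9 and a control guide. DIAP1 can make intestinal stem cells larger on its own, and bigger cells generally have more folded edges. Your third bar could be low simply because of the transgene you added, whichever microscope you use.

Verify that DIAP1 reduces cell loss, then overlay the area histograms. Credit the knockout with apoptosis-independent enlargement only where it exceeds DIAP1 alone.

Check that your circularity is 4π × area/perimeter², and inspect aspect ratio to separate stretching from folding. Plot circularity against area within each genotype and obtain Spearman coefficients. If there is a trend, select a common window with closely matched areas, state how many cells remain, and take one median per gut. Use Mann–Whitney tests to compare the protected knockout with DIAP1 alone and with the unprotected knockout. Shift the window, and show the unrestricted data as well.

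If protected knockouts remain as irregular as unprotected ones, and more irregular than DIAP1 alone, apoptosis is unlikely to be the main explanation. Other kinds of death are still possible.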